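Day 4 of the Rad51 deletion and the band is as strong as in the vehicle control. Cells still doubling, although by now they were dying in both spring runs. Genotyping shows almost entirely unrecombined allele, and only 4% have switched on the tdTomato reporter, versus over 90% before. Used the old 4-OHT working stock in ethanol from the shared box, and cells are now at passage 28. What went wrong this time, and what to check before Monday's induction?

The old 4-OHT is the likeliest culprit. Both the Rad51 allele and the reporter failed to recombine, so Cre was barely active, and the unchanged band and continued growth follow from that. 4-OHT in ethanol loses potency with storage and light, can precipitate in the cold, and in a shared box may not be at the labeled concentration.

The second possibility is that CreER has been silenced or lost by passage 28. Any leaky Rad51 deletion kills Cre-expressing cells, so nonexpressers can gradually take over. A dilution error is also worth ruling out against the spring notes.

Before Monday:

- Make fresh 4-OHT from powder, for example at 10 mM in ethanol, warming until fully dissolved. Check that the isomer specification matches the spring material, and store single-use aliquots in the dark at -20°C or below.
- Thaw an early vial now, ideally from the spring freeze, so that it has time to recover.
- Treat passage 28 cells with old stock, fresh stock and vehicle at the spring dose (typically 0.5 to 1 µM, with ethanol at or below 0.1%). Include the early cells if they are ready, and read tdTomato by flow at 48 hours.

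If fresh stock restores switching, the drug was the problem. If only the early cells respond, discard the late culture; a Cre blot can confirm loss of expression. If both stocks work, suspect a dosing slip in the failed run. If nothing responds, recheck the calculation and try a new lot of powder.

If there isn't time for the test, use fresh 4-OHT on early cells, provided they are growing normally, as that covers both main causes. Keep them subconfluent, and include a spare well for tdTomato at 48 hours before committing to the full time course. Confirm deletion by PCR and blot as well, since reporters often recombine more readily than the target allele.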